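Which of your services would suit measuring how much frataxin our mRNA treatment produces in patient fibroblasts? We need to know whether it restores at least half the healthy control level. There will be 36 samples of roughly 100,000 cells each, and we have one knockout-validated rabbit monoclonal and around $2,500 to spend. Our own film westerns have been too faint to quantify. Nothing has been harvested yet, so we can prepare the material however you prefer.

A capillary western with chemiluminescent detection is the best fit. It needs only one antibody and a few microlitres of lysate, and it separates mature frataxin from precursor, showing whether your product is processed in mitochondria.

1. Start with a pilot on spare healthy, untreated patient and treated cells. Try 0.1 to 1.5 mg/mL lysate and antibody at 1:25 to 1:250, using the low molecular weight range, as mature frataxin is about 14 kDa.
2. Confirm that healthy lysate diluted to 25% and 50% reads within the linear range, since that brackets your threshold.
3. Trypsinise each sample, wash twice in PBS, remove all liquid, snap-freeze and store at −80°C. Lysing each pellet in only 15 to 20 µL of RIPA with protease inhibitors keeps it concentrated enough.
4. Run samples in duplicate with total protein normalisation and the same healthy reference on every plate, reporting mature frataxin as a percentage of healthy control.

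Allow about five 25-capillary runs including the pilot. Your budget may be tight for that, so get a quote before harvesting and, if necessary, repeat only samples near 50%.

If the pilot is too faint, use a commercial frataxin sandwich ELISA. It supplies its own antibodies, but may also count unprocessed precursor and overstate rescue.

Both assays give an average, which a minority of strongly expressing cells could lift to 50%. If you need most cells to reach that level, stain spare coverslips of the pilot cultures for frataxin itself and count the fraction that respond.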